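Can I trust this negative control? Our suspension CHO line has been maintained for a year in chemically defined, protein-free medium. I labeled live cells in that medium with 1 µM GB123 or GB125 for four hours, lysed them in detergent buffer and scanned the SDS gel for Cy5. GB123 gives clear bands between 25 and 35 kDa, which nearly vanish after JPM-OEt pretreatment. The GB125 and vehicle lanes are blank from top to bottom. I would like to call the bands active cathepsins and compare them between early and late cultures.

Yes, you can read this gel at face value. The time to expect a bright band in the GB125 lane is when cells are labeled with serum or added albumin present. Non-quenched Cy5 probes can associate with albumin regardless of their warhead, producing a signal near 66 kDa that withstands SDS-PAGE. Your cells were grown and labeled in protein-free medium, so there is no serum albumin to carry over, and a blank amide lane is just what you should see.

Your controls also answer both relevant questions. Suppression by JPM-OEt shows that labeling depends on protease activity, and the empty GB125 lane shows that it depends on the warhead. The sizes fit cathepsins such as B and L.

Go ahead with the comparison. Load equal amounts of protein, keep the scan below saturation, subtract local background and compare each band between early and late cultures, using independent replicates. You need no albumin correction or medium-only sample, and you have no reason to switch to a quenched probe.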